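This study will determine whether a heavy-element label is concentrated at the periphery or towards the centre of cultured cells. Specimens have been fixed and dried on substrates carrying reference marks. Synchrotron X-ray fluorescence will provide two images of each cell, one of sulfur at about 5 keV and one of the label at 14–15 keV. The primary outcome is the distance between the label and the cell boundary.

The primary analysis will include only cells whose label map preceded all low-energy exposure. Drying and fixation do not guarantee stable dimensions at 5 keV, and contraction during an initial outline scan would make peripheral label look deeper. Reference marks track the substrate and cannot undo deformation of a cell.

Accordingly, we will tune the beam on spare cells, photograph the study cells and acquire full high-energy spectra for the entire batch. Where an outline is still needed, sulfur mapping will follow at the minimum usable dwell.

After spectral fitting and registration, we will compare the sulfur boundary with a native element, such as zinc, from the earlier scan. A discrepancy exceeding about one beam width will cause us to measure distances from that earlier boundary or the initial photograph. For lead labels, whose M emission overlaps sulfur, phosphorus will supply the low-energy boundary.

Evidence for shrinkage is qualitative and inconsistent across facilities. The analyst must therefore check final photographs for reduced dimensions and the maps for distortion along the slow axis.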